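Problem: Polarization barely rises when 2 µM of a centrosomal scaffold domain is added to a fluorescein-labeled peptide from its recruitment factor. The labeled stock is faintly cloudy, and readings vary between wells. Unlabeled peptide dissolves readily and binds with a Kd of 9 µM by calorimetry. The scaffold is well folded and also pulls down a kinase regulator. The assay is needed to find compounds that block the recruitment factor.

Likely cause: The dye has probably made the peptide poorly soluble. Spin the stock and check for lost supernatant fluorescence. Even fully dissolved, this tracer would be under 20% bound. Moving the dye may not restore solubility, and adding protein makes inhibitors look weaker.

Remedy: Look for a better tracer among other ligands of the site.

1. Check whether the kinase regulator, or another partner, shares key binding residues or loses binding with the same scaffold mutations.
2. Label the tightest such binder likely to stay soluble, using a fragment already shown to bind.
3. Verify solubility, then measure Kd against a scaffold construct without masking segments.
4. Use total protein equal to Kd plus half the total tracer. A Kd of 0.6 µM with 0.04 µM tracer requires 0.62 µM.
5. Titrate unlabeled recruitment peptide to about 180 µM. Require a sigmoidal fall toward free-tracer polarization, fit the full competitive equilibrium, and keep this peptide as the positive control.

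Recheck conditions in plates with DMSO. Confirm hits by recruitment-factor pull-down, since competition does not prove identical contacts. If no competing ligand exists, test other dyes or attachment positions.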